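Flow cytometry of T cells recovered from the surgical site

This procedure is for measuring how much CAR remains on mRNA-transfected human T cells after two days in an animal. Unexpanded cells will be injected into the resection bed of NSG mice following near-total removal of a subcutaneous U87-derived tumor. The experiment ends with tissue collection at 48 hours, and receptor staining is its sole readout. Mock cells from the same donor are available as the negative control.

Mock cells are a suitable control here. They cause trouble in this model when the outcome is remission, because unexpanded T cells clear most or all remnants within about a month even without a CAR. Efficacy work therefore calls for expanded cells and early burden measurements. This procedure measures only receptor expression, and an ability to clear tumors does not give mock cells a CAR to stain.

1. Stain a sample of each preparation before injection, to record starting expression.
2. Inject CAR and mock cells into separate mice, so that both experience the same tissue conditions.
3. Collect the resection beds at 48 hours and process them identically, because dissociation can affect surface staining.
4. Gate on live, single, human CD45-positive and CD3-positive cells, to exclude mouse and tumor cells.
5. Set the CAR-positive gate with the recovered mock cells, which show the background binding of the detection reagent.
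6. Report the percentage of positive cells and their fluorescence intensity beside the starting values, keeping mock cells as the negative reference.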